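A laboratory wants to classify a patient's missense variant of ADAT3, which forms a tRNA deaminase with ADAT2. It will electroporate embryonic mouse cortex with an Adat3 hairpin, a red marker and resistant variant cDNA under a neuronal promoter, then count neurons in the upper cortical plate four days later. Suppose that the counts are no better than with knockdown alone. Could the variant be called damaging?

The design raises production of one member of a complex while leaving the other to the cell. Wherever a protein needs a companion to stay soluble or active, such added copies may be useless however sound their sequence.

In this assay, wild-type ADAT3 also fails by itself, probably because endogenous ADAT2 cannot stabilize enough of it. A harmless variant would therefore look damaging, and nothing can be concluded about the mutation. Nor does the failure show that the hairpin acts off target.

Rescue here requires both subunits, even though only one was depleted. Co-express ADAT2 under a promoter active in the same neurons, and find the lowest dose of wild-type ADAT3 that fully restores positioning. Only then test the variant, with ADAT2 present and protein levels comparable. Failure under those conditions would support a loss of function.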